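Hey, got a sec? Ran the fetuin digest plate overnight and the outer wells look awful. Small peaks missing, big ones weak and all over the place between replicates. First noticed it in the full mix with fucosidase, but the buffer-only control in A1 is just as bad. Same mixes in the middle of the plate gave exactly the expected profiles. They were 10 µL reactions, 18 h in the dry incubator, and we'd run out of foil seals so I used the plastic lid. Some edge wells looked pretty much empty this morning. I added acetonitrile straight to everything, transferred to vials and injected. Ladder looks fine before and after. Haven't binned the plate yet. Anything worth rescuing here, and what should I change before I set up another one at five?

That's almost certainly evaporation, since a plastic lid won't hold 10 µL for 18 hours. The bad buffer control and good centre wells clear the enzymes. Your missing glycans may well still be on the plate, because they barely redissolve when acetonitrile goes straight onto a dry well.

Add 10 to 20 µL of water to each affected well, cover, leave for 10 to 15 minutes and pipette around the bottom and walls. Then add acetonitrile to your usual injection ratio. Try A1 and one digest first. If the signal returns, recover the rest, combining each with its original vial, drying and redissolving in water first for a representative profile. The wells may have dried before digestion finished, so repeat any with leftover substrate, and any you need firm numbers from. The centre results are usable.

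For five o'clock, use capped PCR tubes or strips unless you can borrow a proper seal. Incubate at 37 °C in a thermocycler with the lid at about 50 °C. If you're stuck with the lidded plate, use only inner wells, fill the others with water and put it in a sealed box with wet tissue. Going to 20 µL at the same concentrations also helps.

Tomorrow, spin everything down and top up any low wells with water before the acetonitrile goes in.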